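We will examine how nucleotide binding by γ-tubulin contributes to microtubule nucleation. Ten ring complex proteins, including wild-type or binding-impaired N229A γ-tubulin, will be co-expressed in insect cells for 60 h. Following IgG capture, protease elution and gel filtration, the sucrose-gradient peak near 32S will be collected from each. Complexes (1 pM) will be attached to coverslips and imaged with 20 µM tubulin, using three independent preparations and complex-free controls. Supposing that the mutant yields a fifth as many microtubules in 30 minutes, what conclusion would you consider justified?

N229A alters a subunit that helps build the ring, so poor nucleation could in principle reflect failed assembly. However, both samples come from the peak near 32S, after gel filtration. Free γ-tubulin and small subcomplexes sediment far more slowly, so an assembly failure would reduce the yield of that peak, and the fragments would be left behind. The assay then compares ring-sized complexes at equal concentration.

A fivefold drop across three preparations, read against the complex-free background, therefore justifies concluding that nucleotide binding by γ-tubulin is important for efficient nucleation by the assembled complex. Whether the nucleotide acts on γ-tubulin's conformation or its contacts with αβ-tubulin remains a separate mechanistic question.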